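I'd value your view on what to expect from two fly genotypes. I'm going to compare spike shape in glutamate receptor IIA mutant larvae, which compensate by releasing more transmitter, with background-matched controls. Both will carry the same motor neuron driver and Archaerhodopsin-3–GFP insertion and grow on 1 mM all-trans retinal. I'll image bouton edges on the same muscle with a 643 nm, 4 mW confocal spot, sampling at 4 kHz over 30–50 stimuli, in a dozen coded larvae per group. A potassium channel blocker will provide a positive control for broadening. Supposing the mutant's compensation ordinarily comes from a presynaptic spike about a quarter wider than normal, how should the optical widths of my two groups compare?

Let's draw two spikes, taking a rough control width of 2 milliseconds and a mutant width of 2.5. At 4 kHz we sample every 0.25 milliseconds, so the difference spans about two samples. Averaging 30–50 stimulus-aligned sweeps lets us interpolate the half-height crossings more finely than that.

Now we pass both through the sensor. Archaerhodopsin-3 responds in under a millisecond, which rounds and widens both traces somewhat. To hide the difference, the blur would have to be considerably longer than the spike itself. If we roughly combine a full millisecond of blur with each width in quadrature, we get 2.24 and 2.69 milliseconds, still a 20% increase.

Next we ask whether the sensor changes what we want to measure. It is a light-driven proton pump, so it could hyperpolarise the terminal or disturb compensation. But we illuminate only a small patch of membrane, electrically connected to the rest of the terminal, at a wavelength well to the red of its absorption peak. The resulting current should be small, and both groups share the same insertion, retinal and illumination. To erase the difference, these would have to selectively undo the mutant's broadening, and we have no good reason to expect that. Recording quantal content in the retinal-fed imaging lines would confirm that compensation persists.

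Under your supposition, then, we should see wider optical spikes in the mutants, by roughly 20–25% or a few tenths of a millisecond, with filtering favouring the lower end. We would compare half-widths of peak-normalised averages for each larva. The blocker should also broaden the trace, and a dose giving only modest broadening would best show that we can resolve a change of this size.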